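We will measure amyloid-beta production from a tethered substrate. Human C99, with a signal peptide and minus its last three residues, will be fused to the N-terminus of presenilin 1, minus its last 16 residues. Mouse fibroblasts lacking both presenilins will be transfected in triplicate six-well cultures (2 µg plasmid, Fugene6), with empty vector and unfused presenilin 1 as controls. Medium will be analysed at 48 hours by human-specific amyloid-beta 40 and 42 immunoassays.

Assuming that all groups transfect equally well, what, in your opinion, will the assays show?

Let's draw the fusion in the membrane. The signal peptide puts C99's N-terminus in the lumen and is then removed. C99's cytosolic tail joins presenilin's cytosolic N-terminus, so the topology fits. Could the attachment spoil folding? Presenilin's N-terminus is flexible and tolerates tags, so that is unlikely, and C99's last three residues lie far from the cleavage sites.

Next we check the handling. Fugene6 may stress cells slightly, while plastic and serum can bind some peptide, but those losses should not erase a healthy signal.

The other trim matters much more. Presenilin's last 16 residues include the conserved hydrophobic tail that docks into APH-1 and is needed to assemble active gamma-secretase. Even much smaller changes there severely impair activity, and these cells have no endogenous presenilin to cleave the substrate instead.

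So we expect both amyloid-beta 40 and 42 to be at or near background with the fusion. Both controls will also be blank, because neither supplies human substrate. We should restore presenilin's C-terminus, trimming its N-terminus if we need a shorter tether, and include C99 plus intact presenilin as a positive control. Nicastrin maturation and presenilin endoproteolysis would confirm assembly.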